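Just 0.25 ng/mL of interferon gamma reduces the number of intestinal organoids that grow from newly broken fragments, although recovered fragments tolerate it. Nobody knows how injury and cytokine interact. I note that a vehicle control can't correct the error, since it takes both together.

Ribosome-stalling drugs offer another example. They are supposed to hold ribosomes and their partners in place for an assay, but a strong, long exposure can lose a partner's signal, probably by making cells halt translation initiation. Both preparations alter the living thing that they were supposed to deliver for inspection.

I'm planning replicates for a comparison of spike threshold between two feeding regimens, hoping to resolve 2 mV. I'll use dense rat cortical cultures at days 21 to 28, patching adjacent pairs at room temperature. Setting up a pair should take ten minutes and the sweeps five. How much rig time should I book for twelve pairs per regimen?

Six hours would cover it only if I measured straight after pressing glass onto the cells, much like dosing fresh fragments. And my pipette, like the stalling drug, changes what it is there to capture. Its approach and seal set off a calcium wave, lowering responding neighbours' thresholds for minutes by about the amount I hope to detect. The share of responders varies widely between fields, so handling the controls identically needn't cancel the bias. I could invent a feeding effect or bury one.

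Neither a bath-filled pipette nor a stable input resistance gets me out of waiting. Each pair needs 10 undisturbed minutes after its last seal before any data, even cell-attached counts, with the same delay for both regimens. That makes 25 minutes per pair, or ten hours. I'll book twelve, since every repeated approach starts those 10 minutes again.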